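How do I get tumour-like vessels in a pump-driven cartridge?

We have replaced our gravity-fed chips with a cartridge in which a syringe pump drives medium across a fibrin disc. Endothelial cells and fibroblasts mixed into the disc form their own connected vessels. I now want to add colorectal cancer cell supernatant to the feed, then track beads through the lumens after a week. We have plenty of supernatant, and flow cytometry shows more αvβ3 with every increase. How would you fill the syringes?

I would load about a third supernatant, starting two days after casting. For 12 mL, that means 4 mL of supernatant and 8 mL of endothelial medium with its supplements made up 1.5-fold.

Your pump changes how liquid is driven, but the vessels still build themselves, and tumour signals keep them sprouting and widening. Once supernatant makes up half the feed, they become too deformed to perfuse dependably. Go higher and the disc may pull off its wall, letting beads bypass it. Cytometry reveals none of this, so pick your concentration by watching 70 kDa dextran travel through the lumens at one week.

As for growth factors, begin by switching all cartridges to medium lacking added VEGF and FGF after the first day. That is the regimen under which a third is known to be usable. However, unconditioned networks can also open up in fully supplemented medium, so compare both regimens, each with and without supernatant.

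The cutoff is approximate and thinly supported. Check a quarter too, and keep whichever mixture changes vessel shape while preserving flow.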